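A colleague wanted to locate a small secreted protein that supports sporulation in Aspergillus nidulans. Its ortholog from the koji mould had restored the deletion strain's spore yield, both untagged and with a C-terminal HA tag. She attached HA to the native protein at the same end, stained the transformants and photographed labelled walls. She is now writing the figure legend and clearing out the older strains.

Save the tagged koji ortholog strain, because it may hold your only functional fusion. A tag harmless to one ortholog can completely inactivate another without disturbing delivery to the wall. Count spores from your new transformants against wild type, deletion and untagged complement, and start a shorter tag and another position in case they fail. If no native fusion rescues, present the working ortholog as a surrogate. Verify the location by immunoblotting fractions for untagged native protein, controlling for compartment identity and cell breakage.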